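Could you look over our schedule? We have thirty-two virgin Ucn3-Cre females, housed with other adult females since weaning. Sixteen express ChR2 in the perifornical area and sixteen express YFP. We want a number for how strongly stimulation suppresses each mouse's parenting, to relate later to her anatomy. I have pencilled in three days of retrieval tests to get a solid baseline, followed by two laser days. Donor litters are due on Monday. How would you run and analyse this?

Cancel the baseline days and have the laser on when each female first meets a pup. Even one unstimulated encounter can establish parenting that these neurons no longer override, so your schedule could make susceptible mice look resistant. Familiarisation and screening for retrievers carry the same risk, and counterbalancing would expose half your animals to it.

1. Habituate everyone to the room and tether without pups.
2. Run ON, OFF, ON, one day apart, with identical order and light in the YFP group.
3. Put two pups aged one to four days opposite the nest. Allow five minutes from first snout contact, then remove them promptly. Stop immediately for any bite.
4. Score pups retrieved, latency, time in the nest with pups and investigation bout length. Keep non-retrievers, with censored latencies.
5. Test the group-by-session interaction. Expect controls to improve and ChR2 females to worsen in session three. Keep going if session one looks unremarkable, since there may be no overall group effect.
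6. For each mouse, calculate d = OFF − second ON, separately for fraction retrieved and fraction of time in the nest with pups. Correct for practice with z = (d − mean control d) / s, where s is the pooled within-group standard deviation of d. Average the two z values. Higher means more suppression.
7. Confirm that controls improved and that locomotion, expression and fibre placement do not explain the scores. Compare the groups during OFF, because lingering suppression would shrink d.

This score is unvalidated and rests on one noisy contrast. Before treating it as a trait, check that it varies more among ChR2 females than controls and agrees with latency changes. Evidence for the order effect is thin, and clearer for latency than for parenting duration. The design also cannot separate acute from cumulative stimulation effects.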